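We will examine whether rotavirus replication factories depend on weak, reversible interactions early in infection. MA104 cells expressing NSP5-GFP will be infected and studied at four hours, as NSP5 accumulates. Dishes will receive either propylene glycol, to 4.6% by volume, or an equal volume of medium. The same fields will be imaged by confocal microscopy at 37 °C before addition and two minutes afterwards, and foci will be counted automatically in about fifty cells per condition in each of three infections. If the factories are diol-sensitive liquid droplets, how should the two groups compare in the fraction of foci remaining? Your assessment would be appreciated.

I expect young factories held together by weak interactions to respond quickly to a small, permeant diol, but I should consider whether foci could vanish because NSP5 itself is lost. Degradation or leakage would have to remove a substantial share of it within two minutes. Blocked synthesis would barely change the existing pool in that time, ordinary degradation is far too slow, and this concentration of propylene glycol is unlikely to open membranes to a GFP fusion protein. Depletion is therefore a poor explanation, and the images offer a check, because dissolution should brighten the diffuse cytoplasmic signal.

I also consider osmotic stress, since 4.6% is roughly 0.6 M. Cells may shrink briefly and shift focus, but the glycol enters rapidly, and shrinkage would tend to favour condensation. That is unlikely to erase most foci across the fields.

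If the factories are diol-sensitive droplets, I expect a much smaller fraction of foci to remain with propylene glycol, with most dispersing within two minutes and perhaps a few larger ones persisting. Medium-treated cells should retain nearly all of theirs. That would support dependence on weak interactions at four hours, and reappearance after washout would establish reversibility.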